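A malaria geneticist would naturally assume that a deletion causing male sterility stops mattering after fertilisation. Yet in pooled screens, the DNA tag marking the map2 deletion becomes unexpectedly scarce inside mosquitoes, possibly because later development suffers too.

A plant biologist might likewise expect that mutating the sensor of the defence enzyme ThsA merely deafens it. In leaves, the mutant can instead switch on and kill tissue, perhaps because the sensor doubles as a brake. Both changes seem to disturb a second job.

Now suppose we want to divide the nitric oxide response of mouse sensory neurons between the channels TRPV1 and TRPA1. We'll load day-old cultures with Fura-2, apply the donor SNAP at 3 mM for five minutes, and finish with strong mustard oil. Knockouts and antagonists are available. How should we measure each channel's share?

Measuring by subtraction overcounts whenever the removed part also supports what remains. TRPV1's advertised job, like fertility or sensing, is its own fast response. Its second may be maintaining TRPA1. Delete it, and TRPA1's slow SNAP response can nearly vanish while mustard oil still works. You'd award TRPV1 everything.

The evidence is slim, labs differ, and many knockout cells still answer lidocaine or hemin, so pilot your agonist, recording sizes as well as counts. Assign shares in wildtype cells, blocking TRPV1 with 1 µM BCTC or TRPA1 with 100 µM AP-18, three minutes ahead. Then compare the knockouts. If deletion removes slow responses that BCTC spares, try restoring them with ten minutes of 100 µM forskolin and 50 µM m-3M3FBS.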